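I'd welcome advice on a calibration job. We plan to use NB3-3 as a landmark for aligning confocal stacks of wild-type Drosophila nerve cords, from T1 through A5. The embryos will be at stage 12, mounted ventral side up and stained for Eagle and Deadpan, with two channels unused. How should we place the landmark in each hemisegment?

The usual fear is confusing a neuroblast with its progeny, but your Deadpan stain takes care of that.

Think instead about whether your landmark means the same thing all along the specimen. An identifier that is reliable in one population can have additional owners in another, and the resulting mistakes are perfectly repeatable. Listeria typing suffers from this: certain strains yield the PCR pattern of a different serotype, however often you rerun them, and it takes serology or genome comparison to expose them.

If you click on the Eagle-positive cell at the textbook position, your thoracic landmarks will all fall one cell too far medially. The alignment could look excellent while matching cells that are not homologues.

That is because the thorax has five Eagle-positive neuroblasts per hemisegment, where the abdomen has four. The additional one, provisionally NB3-4, expresses Msh and fills row three, column three. Put Msh and Engrailed in your spare channels. Disregard the two posterior, Engrailed-positive cells, and place the landmark on the remaining Msh-negative neuroblast. In T1 to T3, it should be directly lateral to the extra cell.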